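In reversed-phase nano-LC-MS of intact glycoproteins, trifluoroacetic acid (TFA) forms adducts that split the signal and crowd the spectrum. For recombinant human chorionic gonadotropin (hCG) on an Orbitrap, All Ion Fragmentation (AIF) in the collision cell removes most of them. With 0.05% TFA, the minimum energy of 10 eV cuts the adduct-to-parent ratio of abundant alpha-subunit glycoforms about tenfold and raises the parent signal about sixfold.

The obvious choice, in-source collision-induced dissociation (CID), can leave that ratio unchanged even at the instrument's maximum of 100 V. That failure is known from just one setup, and in-source CID does work for some other glycoproteins. Halving TFA to 0.025% raises signal two- to fivefold and keeps the subunits separated, but leaves the adducts. They also persist in an equal blend with difluoroacetic acid (DFA).

AIF may work by knocking the acid off the protein, although the visible adducts are too weak to explain the whole signal gain. Why in-source CID fails is unknown: the column and source settings could matter, rather than the mode itself.

Run one sample with no dissociation, with in-source CID and with minimum-energy AIF, keeping the column and source fixed. For strong, medium and weak glycoforms, compare parent intensity and the adduct-to-parent ratio. Adducts lie above the parent by n × 113.993/z for TFA or n × 96.002/z for DFA, where n is one to three and z is the charge. It isn't established that AIF preserves glycoform proportions, so look for a shift towards fewer sialic acids (291.095 Da each) relative to the run without dissociation. That spacing alone proves nothing, because natural glycoforms share it.

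To remove the remaining adducts, replace TFA entirely with 0.05% DFA and keep AIF on. Adducts become mostly undetectable. Against TFA without AIF, expect roughly three to ten times the alpha signal and six to twenty times the beta signal. The subunits partly co-elute, yet more glycoforms are detected. Raising DFA to 0.1% restores separation but loses some weaker glycoforms. DFA also shifts charge states up by about one, so reselect them when comparing intensities.

These gains hold on an Exactive Plus and aren't established for other instruments, other glycoproteins or biological samples, so make the comparison whatever your system.

If adducts are negligible and signal is adequate, change nothing. Otherwise, use the mode that helps most without shifting the glycoform pattern, starting with minimum-energy AIF. Keep TFA if your separation needs it, and switch to 0.05% DFA if adducts still interfere and you can spare the resolution.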